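Slow time-lapse images can suggest that PP7 coat protein hardly binds its RNA hairpin in cells. That reading is wrong. The protein binds repeatedly but, for unknown reasons, stays only seconds, so most visits fall between frames.

An empty rat brain section can deceive in a similar way. Small injected fibrin clots lodge in vessels, but can be removed within a day by a route still undetermined. These cases share only a logic: whatever ends before you look goes unrecorded.

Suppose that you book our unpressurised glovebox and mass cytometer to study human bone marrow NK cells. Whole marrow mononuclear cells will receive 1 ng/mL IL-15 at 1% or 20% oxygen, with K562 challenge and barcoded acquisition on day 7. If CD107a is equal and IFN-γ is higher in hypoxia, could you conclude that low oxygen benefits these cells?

Such a booking leaves a long unsampled stretch in which a response could pass. An early deficit would be your missed visit or cleared clot, and a declining control could even turn it into an apparent benefit.

We would not accept that conclusion yet. In whole blood-derived PBMCs, hypoxia suppresses both markers on day 3. By day 7, degranulation converges and IFN-γ reverses, probably because normoxic cells divide and lose output, yet killing is still impaired. That evidence is limited and involves pressurised culture, so for marrow in our glovebox it is a suspicion to test.

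Please book days 3 and 7 for a few donors, keep the cells unfractionated, and plot each arm separately. Run a division-dye aliquot on a fluorescence cytometer, and measure target death before claiming any benefit.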